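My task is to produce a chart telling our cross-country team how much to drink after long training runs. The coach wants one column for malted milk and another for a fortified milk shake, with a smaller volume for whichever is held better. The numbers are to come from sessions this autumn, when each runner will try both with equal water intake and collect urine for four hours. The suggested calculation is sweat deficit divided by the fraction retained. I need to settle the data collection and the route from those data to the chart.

Every volume on this chart rests on the retained fraction. If that is too high, the recommended drink will be too small. The usual fraction, (intake − urine)/intake, does run high whenever stool is passed, because it credits stool water to the runner.

I can't assume that loss is trivial. Flavoured milk is partly malabsorbed after prolonged running, including in athletes with no known lactose intolerance, and some get diarrhoea. Testing each runner twice won't protect the comparison unless both drinks cause equal stool water loss. A richer drink might cause more, but the evidence is thin, so our sessions will have to tell me.

I'll begin by keeping the drinking schedule the same on both days. The known effects apply to mild dehydration in temperate weather with three portions ten minutes apart, and slower sipping would need its own stool check.

Next, I'll have runners record every bowel movement throughout urine collection, with consistency and approximate mass. Anyone who doesn't go is entered as zero. A missing record stays missing, and that session's retention is only an upper bound. I'll ask about diarrhoea later in the day as well, because symptoms increase towards the end of our window.

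Then I'll identify the drink with less urine and calculate, within runners, how much urine it saves and how much extra stool it gives. Those two averages decide whether the columns deserve to differ.

Where we can measure stool water, I'll use (intake − urine − stool water)/intake as the fraction. Where we can't, deficit divided by the urine-based fraction is a low estimate, and the chart must say so.

If the extra stool is small beside the saving, the lower-urine drink gets the smaller volume. If it rivals the saving and I have no stool water measurements, I'll tell the coach that the ranking is unresolved and won't recommend drinking less of either.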